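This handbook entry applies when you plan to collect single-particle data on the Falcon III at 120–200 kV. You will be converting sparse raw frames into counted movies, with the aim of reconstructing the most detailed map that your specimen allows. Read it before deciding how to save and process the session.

The camera is running below its 300 kV design voltage, so centroid counting loses resolution for events spanning five or more pixels.

1. Threshold gain-corrected raw frames and group connected pixels, because you need each event's footprint.
2. Keep sub-pixel centroids below five pixels, where they lose less and save storage.
3. Give each pixel of a larger, N-pixel event 1/N of a count, because this yields better maps than its centroid.
4. Restart from motion correction, because reusing alignments limits the gain to about 0.1 Å, and mid-sized complexes at 120 kV can gain more.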